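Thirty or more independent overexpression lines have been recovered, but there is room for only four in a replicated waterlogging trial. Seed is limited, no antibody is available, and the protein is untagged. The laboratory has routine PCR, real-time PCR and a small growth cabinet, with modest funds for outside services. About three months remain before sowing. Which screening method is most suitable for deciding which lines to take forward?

Use RT-qPCR for the transgene, measured under waterlogging as well as control conditions. It is cheap, needs little tissue and shows which lines keep expressing during the treatment you will test. Even with a constitutive promoter, transcript levels can fall under stress and hide a real benefit, though yours may well hold steady.

1. In weeks 1 to 4, grow six to eight seedlings per line, confirm the transgene by PCR and screen pooled tissue from the positives. If the parent plants are still alive, sample those to save seed. Use DNase-treated RNA, wild-type and no-RT controls, and primers with 90 to 110% efficiency.
2. Shortlist eight to ten lines with clear expression, normal growth and enough seed for the trial. Prefer single-copy, homozygous lines, using genomic qPCR or outsourced digital PCR, which costs less seed than segregation tests.
3. In weeks 5 to 9, waterlog the shortlist in the cabinet, with drained controls and three biological replicates. Sample roots at about 24 hours and again after five to seven days. Use two reference genes checked for stability under low oxygen, avoiding GAPDH, and include ADH1 to confirm that the treatment worked.
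4. Rank the lines by their transcript level under waterlogging. Choose four independent lines that maintain expression, ideally two high and two moderate, since the very highest can suffer growth penalties or silencing. Keep null segregants as controls where possible. If expression drops sharply in every line, suspect the construct, take those with the most remaining and treat a negative trial as inconclusive.

Transcript does not guarantee protein, particularly as low oxygen suppresses translation of many messages. If the protein has an easily measured activity, product or known target gene, assay that in the waterlogged shortlist and give it priority over transcript level. Otherwise, spend the outside budget on targeted mass spectrometry of the best six lines and wild type. Contact the facility now to check cost, turnaround and whether suitable peptides exist, and freeze spare tissue at each harvest.

I would not raise an antibody, which could take the whole three months, or choose by survival in the cabinet, which is noisy with so few plants.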